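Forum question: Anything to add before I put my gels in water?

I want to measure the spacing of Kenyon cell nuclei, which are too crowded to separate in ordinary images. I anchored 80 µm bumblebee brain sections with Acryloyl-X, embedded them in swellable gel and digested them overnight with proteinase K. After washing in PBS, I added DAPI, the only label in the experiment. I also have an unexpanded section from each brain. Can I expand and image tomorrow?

Best answer: Yes, go ahead tomorrow.

The gels that often need more work at this stage are those stained with antibodies before embedding. Polymerization and digestion remove some of their fluorescence, and swelling dilutes what survives. For those, repeating the primary and secondary incubations after digestion can substantially brighten the image, at a cost of at least four days.

Your only label is DAPI, and you applied it after digestion. It never went through polymerization or the protease, and it binds DNA, which proteinase K does not cut. You have no antibody signal to recover, so an antibody round would do nothing for these measurements.

Expand through six 15-minute changes of water and image as usual. If some DAPI washes out, add a little more in water. For each brain, measure ten Kenyon cell nuclei in the gel and ten in the unexpanded section. Divide the mean expanded diameter by the mean unexpanded diameter, then divide your measured spacings by that factor to return them to tissue scale.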